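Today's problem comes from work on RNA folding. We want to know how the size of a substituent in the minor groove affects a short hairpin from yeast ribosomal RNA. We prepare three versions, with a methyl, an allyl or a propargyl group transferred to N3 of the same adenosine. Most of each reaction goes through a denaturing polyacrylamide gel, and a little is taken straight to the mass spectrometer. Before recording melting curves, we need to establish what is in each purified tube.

Begin by writing down three masses for every substituent. Adding the alkyl group alone falls short because N3 alkylation invites water to attack C2. The six-membered ring opens, adding 18.01 daltons, and the formamide then sheds its formyl group, finishing 9.98 below the original adduct.

Relative to the unmodified hairpin, methyl therefore gives plus 14.02, 32.03 and 4.03. Allyl gives plus 40.03, 58.04 and 30.05. Propargyl gives plus 38.02, 56.03 and 28.03.

Now ask what each sample has been through. Fresh from the reaction, propargyl should read plus 38. After the gel it should read plus 28, with conversion apparently complete. Those of you who stopped at ring opening will be 28 daltons too high. Methyl and allyl go only part of the way, so allow for all three species in those tubes. Notice what that means for our melting curves: these hairpins differ in more than substituent size.

Next, compare the crude, purified and unmodified spectra. A ten-dalton fall on purification points to ring opening with deformylation, and saves you from calling plus 28 two methyls, an added formyl or a broken alkyne. Follow up by treating a little propargyl sample with biotin azide and a copper catalyst. It should still click and shift on a gel.

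If you remain unsure, digest it to nucleosides for positive-mode LC-MS. Extract m/z 296.13 for the aminoimidazole, 324.13 for the formamide and 306.12 for the closed ring. Trust those ions over the 260-nanometre trace, where the product appears faint and can hide under guanosine. You might see only that adenosine has shrunk. Should 306.12 survive, check its retention against the stable N1, N6 and 2′-O isomers.

Finally, this mechanism is an inference from short RNAs. We do not know its speed, or which part of the purification drives it. With any other workup, look for all three states.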